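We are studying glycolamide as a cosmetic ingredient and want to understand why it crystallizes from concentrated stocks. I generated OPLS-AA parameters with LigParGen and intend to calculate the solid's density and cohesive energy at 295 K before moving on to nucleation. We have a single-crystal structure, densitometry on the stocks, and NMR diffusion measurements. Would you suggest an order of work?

Begin by establishing that your model has a lasting crystal to nucleate. LigParGen derives its own charges, so it cannot borrow the reputation of tabulated OPLS-AA. In urea, another small amide, overly strong charges appear to produce a compact amorphous solid despite a convincing minimized cell and cohesive energy. Whether glycolamide shares that fate is an open question, which you can settle as follows.

1. Build a tabulated OPLS-AA control. Much larger charge differences between hydrogen-bonding atoms in your generated file are a warning.
2. Give both models at least 10 ns at 295 K and 1 bar, using about 5 × 5 × 5 cells and separate scaling of each axis.
3. Compare the trajectories with your structure. Reject a model that loses the packing, but tolerate modest excess density. Repeat at higher temperature to probe trapping.
4. For ordered runs only, calculate mean potential energy per molecule minus that of an isolated molecule.
5. Using one water model, simulate dilute through supersaturated stocks. High density combined with slow diffusion points to overbinding.

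Start nucleation work with a model that passes throughout.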